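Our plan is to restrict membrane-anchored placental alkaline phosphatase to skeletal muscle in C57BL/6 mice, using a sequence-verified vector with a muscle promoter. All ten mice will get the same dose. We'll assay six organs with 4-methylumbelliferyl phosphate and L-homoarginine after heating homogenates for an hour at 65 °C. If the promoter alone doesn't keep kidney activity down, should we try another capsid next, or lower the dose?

**Accepted answer:** Many would suspect a cloning error in the promoter, but your sequencing answers that. I'd look at the step where a standard way of crippling something is trusted to abolish it. When part of the activity survives, people tend to invent a second source to explain it. In yeast, a mutation meant to stop the kinase Cdc5 docking on its partner leaves much of it on chromosomes, possibly because the rest of the binding site still grips. It is then tempting to propose another recruitment route.

Your crippling step is heat plus homoarginine, and the second source you'd be proposing is vector expression in kidney. But mouse kidney's own alkaline phosphatase activity can remain high after both treatments, even in animals given only saline. No change of capsid or dose will remove that, so you could spend another cohort and see the same signal.

Assume that a high kidney value is probably background, and test that first. Include several vehicle-only mice, process their organs with the rest, and calculate the protein-normalized difference with a confidence interval. Also fix some of each kidney and stain it beside a known positive tissue, since variable background can hide weak expression. If both groups read similarly high and staining is negative, drop kidney from the comparison and say why. Redesign only if there is an excess over vehicle supported by staining or reporter mRNA.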